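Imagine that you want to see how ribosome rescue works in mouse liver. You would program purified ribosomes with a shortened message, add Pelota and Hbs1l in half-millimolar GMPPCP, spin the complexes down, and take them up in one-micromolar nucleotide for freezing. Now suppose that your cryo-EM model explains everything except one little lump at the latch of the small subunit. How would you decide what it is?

Most of you would consult the final buffer and a homolog. The buffer suggests nucleotide only in the GTPase, and yeast offers the Hbs1 N-terminal domain. But neither tells you what these particles met on their way to the grid.

With rabbit ribosomes and the human factors, this same procedure can leave something resembling GMPPCP between h18, h34 and uS3. We have only anecdote for that, and whether it carries over to mouse is an open question. So you check.

Write out every reagent at its highest concentration, and notice that GMPPCP now reads half a millimolar. Make sure the lump isn't Pelota's β3′-β4′ loop. If it is compact and unconnected, try the nucleotide before any flexible domain.

Shape won't distinguish your reagent from a co-purified nucleotide. For that, compare any available empty-channel maps with and without it, at the same resolution. They must carry the same factors, or vanishing density might just be vanishing protein.

When the fit fails or the lump survives without GMPPCP, look elsewhere. Otherwise, call it a probable reconstitution artifact, state the assembly concentration, and build no mechanism on it.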